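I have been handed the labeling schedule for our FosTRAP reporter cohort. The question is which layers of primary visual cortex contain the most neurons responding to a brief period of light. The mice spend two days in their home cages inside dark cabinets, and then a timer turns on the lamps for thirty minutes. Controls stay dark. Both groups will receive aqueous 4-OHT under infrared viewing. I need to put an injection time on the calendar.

My first thought is whether I have any reason to hold the drug back. I would with formalin and the central amygdala, where delivering the stimulus means gripping and pricking the mouse, which activates the very region being counted. Waiting about five hours helps there because the procedural response dies away while the pain-related activity carries on.

Here a timer delivers the stimulus. Nobody touches the animals to turn on the light, so there is no delivery response to outwait. I also want the response to a short exposure, and five hours back in darkness would let much of its CreER disappear.

I will therefore use ordinary early dosing. The lamps will run from 9:00 to 9:30, and I will inject as soon as they go off, with the dark controls dosed in the same session. The 4-OHT injection itself is common to both groups. All cages will stay dark while the drug clears. Once the reporter has accumulated, I will compare labeled-cell density by layer, with each mouse counting as one replicate.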